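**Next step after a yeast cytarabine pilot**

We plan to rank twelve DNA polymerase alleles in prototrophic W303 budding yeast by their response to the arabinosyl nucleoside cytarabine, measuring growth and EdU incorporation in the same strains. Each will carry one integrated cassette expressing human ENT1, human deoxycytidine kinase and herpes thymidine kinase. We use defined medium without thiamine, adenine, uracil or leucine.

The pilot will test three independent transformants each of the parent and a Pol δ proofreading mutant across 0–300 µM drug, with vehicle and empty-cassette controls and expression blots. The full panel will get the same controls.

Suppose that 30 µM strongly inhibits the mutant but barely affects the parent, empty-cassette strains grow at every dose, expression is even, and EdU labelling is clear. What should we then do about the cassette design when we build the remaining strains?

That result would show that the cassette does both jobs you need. Is anything missing from it, or worth removing? Another kinase might be needed if you were also testing a drug that deoxycytidine kinase activates poorly. You are testing only cytarabine, and strong inhibition of the mutant at a dose that spares the parent shows that activation is adequate. The healthy empty-cassette strains tie that effect to the construct, while even expression across independent transformants argues against a dosage accident.

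The pilot would not tell you whether cytarabine needs ENT1, since the empty cassette removes the kinases too, and yeast's own transporters might admit enough drug. If growth were your only readout, a smaller construct could be worth testing. But you also need EdU labelling in the same strains, and ENT1 with thymidine kinase is the standard way to get it. Removing either would put a working readout at risk.

Keep the cassette exactly as it is, integrate it at the same locus in the remaining strains, and run the panel with the medium, doses and controls you have planned.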